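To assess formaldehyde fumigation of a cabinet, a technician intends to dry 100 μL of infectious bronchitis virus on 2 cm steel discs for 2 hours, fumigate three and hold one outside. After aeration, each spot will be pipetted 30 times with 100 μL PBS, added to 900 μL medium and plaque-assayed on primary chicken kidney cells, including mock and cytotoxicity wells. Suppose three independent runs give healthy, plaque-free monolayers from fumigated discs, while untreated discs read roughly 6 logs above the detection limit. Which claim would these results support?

The first thing I would weigh is whether drying and washing could lose enough virus to imitate disinfection. Recovery from steel can vary severalfold, perhaps by a log, but your untreated disc goes through the same drying and pipetting and still reads about 6 logs above the detection limit. Handling losses would have to be a millionfold greater on just the fumigated discs, in all three runs, which is not credible.

Formaldehyde could also cross-link the dried film and make it harder to wash off, a loss the untreated disc would not share. However, it would have to retain essentially every infectious particle through 30 washes while leaving those particles viable. The chemistry that fixes the film also damages the viral proteins and RNA, so trapping without inactivation is an unlikely explanation for this enveloped virus.

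Finally, residual formaldehyde might carry into the assay and suppress plaques. Aeration removes much of it, the eluate is diluted tenfold in medium whose amino acids and any protein bind some of the remainder, and the monolayers stay healthy. Healthy cells do not exclude slight interference, but a residue that spares primary kidney cells is very unlikely to erase 6 logs of infectivity in a promptly assayed sample.

These results would support the claim that the fumigation cycle reproducibly inactivated infectious bronchitis virus dried on steel, reducing recoverable infectivity by roughly 6 logs or more, to below the detection limit. Report that limit and calculate each run's reduction against its own untreated disc. The claim applies to the cycle conditions, suspending medium and disc positions tested.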